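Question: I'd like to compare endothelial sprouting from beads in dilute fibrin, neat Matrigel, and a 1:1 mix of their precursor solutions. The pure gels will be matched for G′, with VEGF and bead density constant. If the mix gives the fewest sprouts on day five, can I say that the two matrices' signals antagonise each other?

Best answer: Pooling the precursors leaves each polymer at half strength. Gels usually pay for that with much more than half their stiffness, so the sum can fall short of either original. Your sprouts might simply lack firm anchorage, which you would mistake for antagonism.

For fibrin this is only a suspicion. It comes from dilute collagen mixed with equally stiff Matrigel, where G′ stays level at about 25% Matrigel and dips under both pure gels at 50–75%, probably because dilution and reduced fibril connectivity dominate. Check your three gels by rheometry, at least in triplicate and from one Matrigel lot. If the mix is softer, double the fibrinogen stock to restore its final concentration, keep final thrombin constant, and remeasure before interpreting sprout counts.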